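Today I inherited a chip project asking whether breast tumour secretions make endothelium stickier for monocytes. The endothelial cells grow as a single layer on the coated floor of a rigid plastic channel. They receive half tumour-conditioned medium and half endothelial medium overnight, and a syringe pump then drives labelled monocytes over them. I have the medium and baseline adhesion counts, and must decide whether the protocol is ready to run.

Most people would begin with the half-and-half mixture, and here so will I. I would cut it to about one-third if cells had to build their own vessels in fibrin and keep them open for a week, because stronger doses deform such networks and make perfusion erratic. My flow path is moulded plastic, so it stays open regardless of any urge to sprout.

I will run the protocol as written alongside a matched cell-free medium control, confirm that the layer is confluent, and compare adherent monocytes per area at equal shear stress.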